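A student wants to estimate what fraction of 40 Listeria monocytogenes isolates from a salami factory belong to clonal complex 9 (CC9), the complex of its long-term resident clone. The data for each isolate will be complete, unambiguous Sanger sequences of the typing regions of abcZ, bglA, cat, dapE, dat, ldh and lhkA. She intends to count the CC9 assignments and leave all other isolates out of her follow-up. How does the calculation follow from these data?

These data arise by amplifying a fixed region of each of seven housekeeping genes and reading its bases. Descendants inherit those regions, with occasional changes through mutation or recombination, so related isolates tend to share most or all of the seven sequences. The calculation follows in five steps.

1. Each distinct sequence at a locus has an allele number. Trim each sequence to the typing region and match it to the Listeria multilocus sequence typing database.

2. The seven allele numbers form a profile, and each distinct profile is a sequence type. Look up that type for every isolate.

3. Sequence types are grouped into a clonal complex when they share at least six of the seven alleles with another member. Record the complex to which each profile belongs, or its status as a singleton.

4. Each isolate now has exactly one assignment. Give it a value of one if that assignment is CC9 and zero otherwise, and call the sum k.

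5. All 40 isolates have complete profiles, so the denominator is 40 and the CC9 fraction of the collection is k/40.

The count depends on a zero really meaning that the isolate lies outside CC9. That can fail when complexes are inferred by marker qPCR. Members of a CC9 clone can lack the accessory target lmo1118 and then test negative, and weak signals can suggest the wrong complex.

Here the student reads the very genes that define the complex. Whether lmo1118 is present, was lost in the factory or was lost in culture has no effect on any of the five steps, and no Ct threshold enters them. Each zero is already a positive identification of another type.

She should report k/40, take the k CC9 isolates into her follow-up, and leave out the others as planned.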